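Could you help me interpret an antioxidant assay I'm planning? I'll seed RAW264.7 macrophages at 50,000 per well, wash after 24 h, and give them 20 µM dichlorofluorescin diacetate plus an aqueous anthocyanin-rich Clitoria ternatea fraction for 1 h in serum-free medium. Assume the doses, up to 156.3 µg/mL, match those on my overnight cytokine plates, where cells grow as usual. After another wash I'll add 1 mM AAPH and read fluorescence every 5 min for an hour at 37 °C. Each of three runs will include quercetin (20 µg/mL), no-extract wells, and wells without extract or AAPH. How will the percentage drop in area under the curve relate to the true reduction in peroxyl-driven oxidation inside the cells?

The percentage drop should be a reasonable estimate of the reduction in AAPH-driven oxidation inside the cells, as sampled by the probe. Expect it to track the real protection across your doses, although it is not an absolute count of radicals removed.

The diacetate enters cells, loses its acetate groups and becomes fluorescent when oxidised. With a strongly coloured extract, the natural question is whether pigment could absorb the excitation or emission light and imitate protection. That would require appreciable pigment in the well during reading, and you wash it away first. If roughly 1% of the liquid carried over, the top dose would leave about 1.6 µg/mL, which would absorb very little across a few millimetres. The small amount held by a monolayer should also have little optical effect. That same wash largely prevents the extract from simply intercepting radicals in the medium. Cell loss is an unlikely explanation too, since these doses allow normal growth overnight and this exposure lasts only an hour.

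Subtract each well's initial fluorescence, integrate over the hour, and subtract the area for wells without extract or AAPH. Then calculate inhibition as 100 × (1 − corrected extract area / corrected AAPH-only area). Quercetin should give a clear drop, confirming that each run responds. Average replicate wells within runs and report the mean and spread of the three runs. A dose-dependent decrease can be read as cellular antioxidant activity.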